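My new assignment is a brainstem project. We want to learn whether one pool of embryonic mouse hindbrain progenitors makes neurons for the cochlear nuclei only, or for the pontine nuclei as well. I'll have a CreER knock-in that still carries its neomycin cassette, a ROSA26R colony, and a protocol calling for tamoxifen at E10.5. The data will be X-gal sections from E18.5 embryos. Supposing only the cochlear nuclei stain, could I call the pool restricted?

I couldn't on that basis. Forebrain regions can be X-gal negative despite receiving traced neurons, and my hindbrain map relies on the same labeling steps.

Most of my effort should go into recombination, given that ROSA26R covers most adult forebrain neurons with the right driver. Is Cre active in these progenitors before they make pontine neurons? I'll try pulses on several consecutive days. If labeling is weak throughout, excising the neomycin cassette might help.

Reports of the reporter's completeness vary from lab to lab, so I'll test it here. That means antibodies to β-gal and a neuronal marker on both sets of nuclei, using several embryos and a Cre-negative control. Double-positive pontine cells absent from the control would mean X-gal was overlooking neurons.

There is also a little qualitative evidence that Tau-lox-STOP-lox-mGFP-IRES-nLacZ reveals neurons ROSA26R misses. I'll breed that cross separately, with the same dosing, age and section levels. If pontine label recurs across litters, the pool supplies both targets. If everything stays negative, I'll record no detectable pontine contribution under the driver, timing and reporters used.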